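A recording pipette leaks a little fluid as it advances through a brain slice. That fluid usually contains ATP and GTP, which possibly silence nearby synapses. This may explain why pipettes can find far fewer connections among rat hippocampal neurons than imaging does, however stable the recordings appear.

A tagged fragment of a yeast prion protein seems equally innocent. Yet when used to trace aggregates, it can make a mutant's enlarged ones look normal, perhaps by recruiting helpers that divide them. The misleading result is quite reproducible.

What unites these cases is that the means of detection modifies its target without obvious harm.

**Worked case**

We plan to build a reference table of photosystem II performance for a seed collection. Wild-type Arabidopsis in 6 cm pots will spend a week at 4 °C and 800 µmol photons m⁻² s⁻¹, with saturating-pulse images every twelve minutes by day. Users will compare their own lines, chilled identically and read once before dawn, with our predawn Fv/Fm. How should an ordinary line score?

Reference and test subjects receive very different amounts of probing. Wherever probing affects function, the more heavily examined group carries more of its imprint. The pulses are the counterpart of the leaking fluid, and the reference plants, like tagged yeast, give repeatable values for an altered system.

The direction comes from experience with the plants themselves. The reference will probably read low, so an ordinary line may score above it and be labelled cold tolerant. The size of the gap cannot be predicted from the scant evidence.

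Pulses delivered more often than hourly can substantially inhibit chilled Arabidopsis, small as their share of the light is, and for reasons still unsettled. Build the table at 60-minute intervals instead, limiting any daytime dark relaxation to about two minutes to avoid further stress. Before releasing it, compare daily Fv/Fm with wild type read only before dawn, and extend the interval if the reference plants trail.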